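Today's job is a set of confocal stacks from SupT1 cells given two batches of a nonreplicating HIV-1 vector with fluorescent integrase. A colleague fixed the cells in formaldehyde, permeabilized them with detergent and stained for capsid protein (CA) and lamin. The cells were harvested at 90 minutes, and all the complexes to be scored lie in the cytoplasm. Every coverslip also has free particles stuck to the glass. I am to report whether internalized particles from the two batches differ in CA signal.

These images arise from two independent labels. Integrase fluoresces whether or not an antibody reaches the particle, while the CA channel depends on both the protein present and its accessibility.

Accessibility becomes a problem inside the nucleus, where CPSF6 coats capsids and makes them look uncoated. For nuclear complexes in SupT1 cells, I would need PF74 on the live cells and methanol after fixation. But my particles are cytoplasmic, and those stain without unmasking. The existing preparation is appropriate, and I can analyze it in the ordinary way.

First, I will confirm that both batches were stained together and imaged with the same settings, without saturated pixels.

Second, I will segment spots in three dimensions on the integrase channel. Picking them by CA would discard the negative ones and inflate the average.

Third, I will use the cell outline and lamin signal to assign spots to the cytoplasm, keeping surface particles out of that group and collecting the glass-bound ones separately.

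Fourth, I will measure mean CA intensity in each spot and subtract local background. I will divide that value by the average for glass-bound particles on the same coverslip, measured the same way. I will keep the unnormalized values too, in case the batches differed before entering cells.

Fifth, I will plot the distributions and compare batches across independent transductions, since spots from one cell are not independent replicates. If there was only one transduction, I will describe the comparison as preliminary.

In the write-up, I will note that early cytoplasmic spots can include unfused particles in endosomes. A released capsid holds only about half of a virion's CA, so a lower value need not mean damage, and brightness alone cannot establish integrity. The requested comparison of CA signal can go ahead with these stacks.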